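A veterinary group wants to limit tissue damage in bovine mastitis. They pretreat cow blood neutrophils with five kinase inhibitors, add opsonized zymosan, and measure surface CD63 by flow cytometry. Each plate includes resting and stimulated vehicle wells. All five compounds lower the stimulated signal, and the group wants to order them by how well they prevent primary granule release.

**1. Can the existing data supply that order?**

No. CD63 also reaches the surface on other vesicles, so about half the signal can remain when myeloperoxidase (MPO) release has stopped. The gap depends on the pathway inhibited, which can reorder the compounds. Disrupting kinases can also lower resting CD63, and a shared baseline counts that drop as inhibition.

**2. What experiment should the group run?**

They should measure released cargo. First, pilot the zymosan dose and use the variability to set replication, since MPO may only double. Give vehicle and every inhibitor both resting and stimulated wells, matching cell numbers and exposure times.

After stimulation, chill and spin the plate, and store the supernatants with protease inhibitors at −80°C. Run a bovine MPO ELISA, starting near 1:30 to 1:50 and adjusting to fit the standard curve. Stain the unpermeabilized pellets for viability, a neutrophil marker and CD63, recording intensity and percent positive. Exclude toxic compounds, because dead cells leak MPO.

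For each readout within each experiment, calculate:

Percent inhibition = 100 × [1 − (drug stimulated − drug resting) / (vehicle stimulated − vehicle resting)].

Rank on mean MPO inhibition from at least three independent experiments, with CD63 alongside. Differences within noise are ties.

**3. What should they check before trusting the ranking?**

They should report each compound's resting CD63 relative to vehicle and its fold rise over its own baseline. A low signal with a preserved rise may reflect altered resting traffic. If baselines differ, permeabilized staining will show whether total CD63 fell. Zymosan is particulate, so they should also test for blocked uptake.

Where the readouts conflict, cargo decides, ideally confirmed with elastase. Evidence for the mismatch is limited and comes from mouse cells, so their own paired readouts must establish its size in cattle.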